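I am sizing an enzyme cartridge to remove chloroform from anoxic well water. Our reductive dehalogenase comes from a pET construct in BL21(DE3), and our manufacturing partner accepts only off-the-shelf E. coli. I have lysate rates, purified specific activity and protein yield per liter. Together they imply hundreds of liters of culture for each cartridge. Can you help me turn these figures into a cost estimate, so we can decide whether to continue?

Ordinarily you would divide the required rate by specific activity and price that much protein, but this treats your preparation as fully functional. Much of it may lack cobalamin or iron-sulfur clusters, inflating the cost enough to kill a workable project.

First remake it in DH5α under trc, where activity per cell could be many times higher. Include pRSFDuet-btuCEDFB for B12 import. That high-copy plasmid can contribute a further factor of about two, even though the host cannot make T7 polymerase.

Feed aerated rich-medium cultures 1 µM hydroxocobalamin at OD600 0.4–0.6. Once they reach 0.8–1.0, chill them, sparge with nitrogen, and supply iron and cysteine. Induce overnight with 1 mM IPTG at 15 °C, staying anoxic afterward.

These gains are not established across enzymes. Confirm them against BL21(DE3) bearing the same plasmids and against an empty helper, using titanium(III) citrate and methyl viologen.

Next measure moles of cobalt per mole of purified enzyme. Dividing specific activity by this fraction estimates what cobalamin-loaded enzyme could deliver. Treat that as an optimistic scenario, and budget from the best activity per liter you actually recover.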